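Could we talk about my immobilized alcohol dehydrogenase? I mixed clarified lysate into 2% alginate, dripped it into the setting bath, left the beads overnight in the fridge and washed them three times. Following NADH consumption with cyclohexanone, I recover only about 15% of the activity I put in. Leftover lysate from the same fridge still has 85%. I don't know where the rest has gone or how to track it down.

My best bet is leakage. A 2% alginate gel holds cells well but lets many enzymes escape, especially during an overnight soak. Next comes slow NADH diffusion, which hides active enzyme inside the beads, and then inactivation by the bath.

Make a small batch and account for the total units:

1. Assay the bath and each wash, including blanks without cyclohexanone. Activity there shows leakage. Use Tris or HEPES, since phosphate precipitates calcium.
2. Compare intact and thoroughly crushed beads, stirring well and reading cleared samples at 340 nm. A large increase after crushing indicates diffusion limitation, so aim for beads of 1 mm or less.
3. Hold lysate overnight in setting solution. If it falls well below your 85% control, buffer the bath and reduce calcium exposure. Check the bead bath for protein too, since escaped enzyme may be inactive.

Avoid dissolving beads with EDTA or citrate for these assays, because many alcohol dehydrogenases need zinc or magnesium.

For your next attempt, cure for 20 to 30 minutes in cold, buffered 100 mM calcium chloride, rinse briefly and use immediately. Leakage can continue during use, so for repeated runs, entrap cross-linked enzyme aggregates or switch to an epoxy resin. If the enzyme has a His tag, metal affinity resin will capture it straight from lysate.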